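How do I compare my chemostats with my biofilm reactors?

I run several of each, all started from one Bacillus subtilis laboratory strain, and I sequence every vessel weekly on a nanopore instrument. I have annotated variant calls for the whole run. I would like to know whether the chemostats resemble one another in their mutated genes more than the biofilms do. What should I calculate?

Most people pool all weeks and calculate Jaccard similarity (genes shared divided by genes in either vessel), but one-week blips can swell that denominator. Whichever reactor type yields more short-lived variants or miscalls then looks less parallel. Blips can clear a frequency cutoff, and subtracting the tiny chance overlap won't undo them.

Run your comparison both ways: with every variant, and with only those called in two or more weeks in the same vessel. Count weeks per variant, before collapsing to genes. Report both. If the gap vanishes and the less similar group had more blip-only genes, blips probably caused it.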